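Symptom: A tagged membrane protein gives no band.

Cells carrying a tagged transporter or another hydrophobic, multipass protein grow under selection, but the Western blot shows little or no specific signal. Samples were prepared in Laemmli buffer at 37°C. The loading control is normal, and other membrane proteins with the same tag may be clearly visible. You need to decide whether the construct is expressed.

**Check first:** The incubation may have been too warm. Although 37°C is widely recommended in place of boiling, it can turn an already weak band into none. The effect depends on the individual protein, so neither a loading control nor another multipass protein excludes it. List expression as unconfirmed until you have tried room temperature.

**Remedy:**

1. Begin again with a fresh, washed pellet. The suspected cause is aggregation, which may be irreversible in the old sample.
2. Apply DNase I ahead of any SDS, since lysates that are not heated remain viscous.
3. Combine with the same volume of room-temperature 2× Laemmli buffer. Final concentrations should be 2% SDS and 5% β-mercaptoethanol.
4. Make two aliquots before anything is warmed. Incubate for about 45 minutes, one at room temperature and one at 37°C. Where only one can be run, omit the 37°C aliquot.
5. Run matched amounts side by side, together with untagged cells put through the same treatments. Collect a long exposure as well as your usual one.
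6. Select the temperature that shows the specific band best, and apply that choice to this protein only.

**If the size looks wrong:** An apparent mass about 20–25% too low can be normal for a membrane protein and need not indicate proteolysis. A band at twice the expected mass may be a dimer that survived gentle handling. Heat another aliquot to 80–85°C and look for that band to disappear while the monomer remains.

**If there is still no band:** Continue with immunofluorescence, alternative extraction or transfer conditions, and examination of the construct and transcript.

**Prevention and limits:** Build a room-temperature lane into the initial blot of every new, very hydrophobic protein. This advice rests on slender evidence, and unwarmed samples may not always perform better. It is generally unnecessary for soluble targets.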